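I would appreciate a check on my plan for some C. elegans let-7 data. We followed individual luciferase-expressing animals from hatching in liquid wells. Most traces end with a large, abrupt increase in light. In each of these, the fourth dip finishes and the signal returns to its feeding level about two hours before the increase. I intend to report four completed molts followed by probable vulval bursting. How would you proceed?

Go ahead and report four completed molts followed by probable bursting. Failed shedding of the pharyngeal cuticle becomes a concern when a surge takes the place of an expected dip. Your animals finished the fourth dip and resumed feeding, and the surge came too soon afterward to stand in for another molt. That order fits the familiar let-7 rupture phenotype. Count the dips as usual, take the onset of the surge as the approximate bursting time, and state your culture conditions. Four is a minimum for the molting program, because rupture hides later cycles.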